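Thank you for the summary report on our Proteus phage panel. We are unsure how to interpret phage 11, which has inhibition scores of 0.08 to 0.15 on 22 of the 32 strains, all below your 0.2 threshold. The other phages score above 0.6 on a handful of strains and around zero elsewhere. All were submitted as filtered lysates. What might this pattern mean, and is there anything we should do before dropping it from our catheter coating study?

Weak inhibition across so many strains most likely comes from something else in the lysate, such as bacteriocins or spent medium. However, a slow, temperate or low-titre phage could look similar, so I would keep phage 11 until you have made these checks.

1. Spot tenfold dilutions on its propagation host and five or six affected strains, using low-salt agar to limit swarming. Individual plaques indicate infection, whereas clearing that fades without plaques, even in 0.3% top agar, suggests bacteriocins or killing without replication.

2. Compare the lysate with buffer-exchanged phage at the same titre, its 100 kDa filtrate and a phage-free host supernatant. Activity in either of the last two points to carryover, although large tail-like bacteriocins stay with the phage. Vary the well positions to exclude an edge effect.

3. Run 24-hour curves at MOI 0.01, 1 and 10, titring at the start and end. A hundredfold rise in the low-dose wells confirms replication, and a late OD drop suggests the score understated its activity. Some phages lyse only after the control plateaus, so scoring that stops there misses them. That may not apply to phage 11, but if its curves drop late, score the whole panel over 0 to 24 hours and report lysis speed separately.

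If it replicates on only a few strains that your other phages already cover, drop it. If it replicates broadly, even if slowly, sequence it to exclude a temperate phage and test it against biofilms in artificial urine, which is more relevant to catheters than a broth score. Look for expanding plaque halos too, as these suggest a potentially useful depolymerase.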